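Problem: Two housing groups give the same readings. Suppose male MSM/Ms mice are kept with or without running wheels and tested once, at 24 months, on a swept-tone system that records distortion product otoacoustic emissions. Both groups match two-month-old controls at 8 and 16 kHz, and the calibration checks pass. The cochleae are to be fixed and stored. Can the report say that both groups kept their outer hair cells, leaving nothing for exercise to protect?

Diagnosis: The readings do not support that statement. Old males of this strain can produce nearly youthful emissions while lacking roughly half to three quarters of the outer hair cells at the nominally corresponding places. The explanation is unsettled. Swept tones still yield a signal summed over a stretch of cochlea, so both groups could have heavy losses, equal or unequal.

Action:

1. Stain the recorded ears, including the young controls, with anti-myosin VI (5 μg/mL) and phalloidin (4 units/mL). Allow a few days.
2. Locate points 0.4, 1.0, 2.0 and 4.3 mm from the apex, nominally 4, 8, 16 and 32 kHz. An intact base does not vouch for the apex.
3. Tally inner and outer hair cells separately along 100 μm at each point.
4. Express each tally as a percentage of the young mean at that point, then compare the housing groups. Accept low counts even where emissions look normal.

Retesting with quieter tones is not an established way to expose the loss. Judge protection from the counts, and until you have them, report only that emissions were maintained in both groups.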